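If a polymer softens too readily, you might conclude that it needs more crosslinker. With acetoacetate polymers and diaminopropane, that can be backwards. Excess linker lowers the softening temperature, probably because molecules attached at one end close into rings and waste attachment sites.

Microbiologists can be misled in a similar way. An environmental bacterium may show no induced mutation after a large ultraviolet dose, yet respond strongly to a small one, probably because heavy exposure kills the would-be mutants. Both responses have a peak, which a single strong treatment can miss. Now consider an implant.

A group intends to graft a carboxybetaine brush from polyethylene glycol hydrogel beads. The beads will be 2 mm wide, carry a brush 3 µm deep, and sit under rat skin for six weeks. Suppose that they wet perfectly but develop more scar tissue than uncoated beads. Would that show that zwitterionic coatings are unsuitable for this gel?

They would have sampled only the far end of a process, where side effects can overtake the benefit. Brush growth is their linker feed or ultraviolet dose, and freedom from scarring is their output. They might abandon a chemistry that works in smaller amounts.

For these beads we can only suspect that. But we know that micrometre phosphorylcholine brushes on poly(vinyl alcohol) can greatly worsen fibrosis despite perfect wetting, probably through roughness. Brushes about ten units long stay smooth and can prevent encapsulation with little change in wetting. So the group should make a short version, using ten monomers per molecule of sacrificial initiator, and confirm grafting chemically. They should then compare roughness and capsule thickness across bare, short-brush and thick-brush beads.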